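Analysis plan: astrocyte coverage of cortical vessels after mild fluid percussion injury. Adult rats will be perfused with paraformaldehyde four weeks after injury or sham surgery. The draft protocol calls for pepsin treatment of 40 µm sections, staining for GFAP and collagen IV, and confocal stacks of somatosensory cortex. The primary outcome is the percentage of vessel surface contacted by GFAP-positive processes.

Vessel surfaces will be defined by a third, independent label. In perfusion-fixed rat brain, heavily GFAP-wrapped segments often show little or no collagen IV, even in healthy animals and after pepsin. A collagen mask would discard the best-covered segments and underestimate coverage, possibly unequally between groups.

We will pilot a cold-perfused fluorescent dextran–acrylamide cast. In mice, tomato lectin can label vessels incompletely, and fluorescent gelatin can reduce GFAP-positive area. Because this guidance rests on limited mouse evidence, we will require that the cast survives processing, continues through GFAP-dense stretches, and leaves GFAP staining comparable to that of conventionally fixed rats.

Masks will never be patched with GFAP. One contact distance, taken from the offset between the cast and clearly apposed processes, will apply throughout. For each rat:

Coverage (%) = 100 × vessel surface within that distance of GFAP / total vessel surface.

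The size of the collagen bias is unknown, so we will estimate it in both groups by repeating the calculation on collagen-positive segments alone.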